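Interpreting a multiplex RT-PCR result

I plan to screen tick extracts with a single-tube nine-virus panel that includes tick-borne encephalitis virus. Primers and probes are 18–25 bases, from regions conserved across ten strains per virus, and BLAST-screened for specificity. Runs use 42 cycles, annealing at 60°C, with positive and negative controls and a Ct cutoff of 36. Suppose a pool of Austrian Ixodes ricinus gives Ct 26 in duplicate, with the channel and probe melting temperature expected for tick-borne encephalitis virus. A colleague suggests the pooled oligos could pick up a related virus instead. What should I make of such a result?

Your colleague's idea depends on how much sequence another virus would have to match. Nine assays supply roughly 27 primers and probes, so occasional partial matches are inevitable. A signal, however, needs two primers facing each other over a short distance, with a probe binding between them. That is roughly 60 bases of suitably arranged sequence. Pooling increases the opportunities for primer dimers, but these rarely generate probe signal, let alone the right channel and melting temperature.

The signal strength also matters. Ct 26 is ten cycles inside your cutoff, or roughly a thousand times the template of a borderline positive, so it is well clear of late background. If poor priming delayed a relative by ten cycles, that virus would need a load equivalent to about Ct 16, and it would still have to bind the probe at 60°C. A single mismatch typically costs a short probe several degrees, and several usually prevent useful binding.

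The credible exception is a very close relative, such as louping ill virus, which could share the conserved sites and might not be distinguished by melting. But it would have to be in your ticks. Louping ill is found mainly in Britain and Ireland, while Omsk haemorrhagic fever and Powassan viruses have other ranges and vectors. West Nile and Usutu viruses occur in Austria, but are mosquito-borne and much more divergent. Tick-borne encephalitis virus is endemic there, and Ixodes ricinus is its main vector.

With valid controls, I would report the pool as positive for tick-borne encephalitis virus RNA, most likely the European subtype. That indicates at least one positive tick, without establishing how many or whether the virus is infectious. Sequencing would be useful for subtyping or documenting a new focus, but cross-reaction is too unlikely to justify withholding the call.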